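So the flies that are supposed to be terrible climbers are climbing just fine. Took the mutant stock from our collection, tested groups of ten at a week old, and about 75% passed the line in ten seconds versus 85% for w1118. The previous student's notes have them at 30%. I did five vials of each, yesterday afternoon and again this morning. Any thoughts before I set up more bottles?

Check the stock's genotype before expanding it. My first suspicion is that it has changed since those notes, through contamination, loss of the allele or accumulation of modifiers. If it is balanced, make sure you tested homozygotes, because balancer carriers may climb normally and can make up nearly all the adults. Look at the markers and eye color, then genotype about ten flies individually, including some good climbers, by PCR and sequencing if needed.

The other strong possibility is that the student ran a different assay. Many climbing defects are mild at one week and obvious at three or four, so check the age, sex, rearing temperature, line height and cutoff in the notes. A low line with ten seconds to reach it can let slow flies pass. Your controls look reasonable, and similar results in the afternoon and morning make time of day an unlikely explanation.

Keep the flies you have already tested, flip them every two or three days, and retest weekly. Use one sex, allow at least 24 hours after CO2, and give them 10 to 15 minutes to settle in the test vials. Film three trials per vial beside a ruler, with a minute's rest between trials, so you can score both height at four seconds and the student's original criterion. Treat each vial as one replicate.

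If the allele is missing or mixed, get a backup or stock center copy, or rebuild the line from genotyped single-pair crosses. If the genotype is right and the defect appears with age or stricter scoring, go ahead with the bottles. If they still climb well under the original conditions, cross to a deficiency or independent allele, which gives a one-generation test for recessive suppressors. A returning defect would justify outcrossing to your w1118 for five or six generations and keeping the allele balanced. If it never returns, the original 30% may have reflected genetic background.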